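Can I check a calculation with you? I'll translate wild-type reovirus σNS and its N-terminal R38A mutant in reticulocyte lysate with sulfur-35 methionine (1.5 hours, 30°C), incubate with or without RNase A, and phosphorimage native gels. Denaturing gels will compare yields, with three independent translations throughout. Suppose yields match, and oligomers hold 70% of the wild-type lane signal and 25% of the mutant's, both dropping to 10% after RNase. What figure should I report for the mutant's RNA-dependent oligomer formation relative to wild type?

I picture a newly made σNS chain spending up to 90 minutes in warm lysate, surrounded by chaperones and RNA. It folds, finds partners and, if it can, assembles on RNA. RNase then removes that scaffold. Both proteins fall to 10%, so I have a shared RNase-resistant background to subtract.

Could R38A misfold during that time? Matching yields wouldn't reveal it, but replacing one probably exposed arginine is a mild change, and I see no extra RNase-resistant material suggesting aggregation. Even a folding defect would alter why the mutant assembles poorly, leaving the measured amount the same. It would matter only if I claimed that R38 contacts RNA directly.

I also wonder whether complexes fall apart as they enter the gel. Weak ones might, but both proteins take the same journey, and any difference in survival is part of what this assay measures, so I would simply name the method.

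That gives me 70 − 10 = 60 percentage points for wild type and 25 − 10 = 15 for the mutant. I would report RNA-dependent oligomer formation by native gel as 15/60, or 25% of wild type, a fourfold reduction. The uncorrected 25/70, about 36%, would wrongly include the RNase-resistant signal.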